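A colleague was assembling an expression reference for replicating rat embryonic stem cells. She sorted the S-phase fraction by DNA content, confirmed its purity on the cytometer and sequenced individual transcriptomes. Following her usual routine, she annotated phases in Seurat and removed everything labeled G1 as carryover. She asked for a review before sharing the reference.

Restore the removed cells. Seurat assigns G1 whenever both of its tumor-derived scores are negative, which can happen to most truly replicating mouse stem cells. The remaining calls favor early and late S, so this filter could strip out mid-S. Rat cells may behave similarly, though that is unconfirmed, so compare the labels with any recorded DNA content. For staging, sequence DNA and RNA from the same rat cells, calculate each cell's percentage of replicated genomic bins, and select genes whose expression follows that percentage. Borrowed progression markers transfer poorly.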